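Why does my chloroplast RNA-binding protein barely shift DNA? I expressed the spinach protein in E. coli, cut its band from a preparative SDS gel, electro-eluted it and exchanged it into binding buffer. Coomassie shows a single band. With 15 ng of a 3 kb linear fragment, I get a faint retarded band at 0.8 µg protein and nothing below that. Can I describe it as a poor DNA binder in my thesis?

Not yet. E. coli RNA can stay with a protein through SDS and electro-elution and mask DNA binding, and Coomassie will not reveal it.

The deciding experiment is a paired titration. Digest half your working stock for 30 minutes at 37°C, starting with 0.5 units of RNase A and 20 units of T1 per 500 ng, then using the lowest effective dose. Give the other half buffer. Leave out DNase, which would destroy your fragment.

Spin the digest and confirm that the protein remains in the supernatant. Look for loss of RNA on stained agarose and an A260/280 around 0.5–0.7 after removing digestion products. If RNA persists or protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding.

Now titrate both halves from 0.1 to 0.8 µg. Include DNA alone, DNA with each carried-over RNase dose, and both halves without probe, since RNase A can bind DNA and host DNA can imitate a complex. Believe binding if free probe progressively disappears and no control reproduces the shifted band. Evidence for masking covers very few proteins, so let your comparison decide.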